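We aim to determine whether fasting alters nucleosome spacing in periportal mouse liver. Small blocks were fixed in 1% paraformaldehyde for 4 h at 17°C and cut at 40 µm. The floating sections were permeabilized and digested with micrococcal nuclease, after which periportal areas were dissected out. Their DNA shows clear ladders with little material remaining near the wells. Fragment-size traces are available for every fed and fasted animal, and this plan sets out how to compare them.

The enzyme here is micrococcal nuclease, which digests lightly fixed liver well at 40 µm. Sections need thinning to about 10 µm when they are destined for MboI Hi-C, because MboI cuts thicker tissue poorly even where nucleosomal ladders look excellent. This experiment has no restriction step, and its ladders come from the very enzyme on which the measurement depends.

We will use the samples as prepared. For each animal, we will regress band size on nucleosome number, take the slope as the repeat length, and compare groups at similar extents of digestion.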